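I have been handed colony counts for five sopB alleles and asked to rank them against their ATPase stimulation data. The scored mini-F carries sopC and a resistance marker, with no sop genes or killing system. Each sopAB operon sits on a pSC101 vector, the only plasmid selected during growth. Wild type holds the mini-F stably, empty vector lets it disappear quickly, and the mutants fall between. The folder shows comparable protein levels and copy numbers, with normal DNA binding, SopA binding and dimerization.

Loss rates depend on where the partition proteins are expressed as well as on how well they work. When the genes sit beside their centromere, a substantially weakened allele can look almost normal, even under a constitutive promoter. If these counts came from such a construct, I would want the operon moved to a second plasmid before ranking anything.

Here, though, sopAB is already on the pSC101 vector, and the scored plasmid has only sopC. That source of masking is absent, and the controls show a usable window. I can analyse the counts as they stand.

For each culture I will calculate L = 1 − (Fₙ/F₀)^(1/n), where F is the plasmid-bearing fraction and n is the number of generations, using early samples for the least stable alleles. I will divide by the wild-type rate, show empty vector as the ceiling, and plot loss against wild-type activity divided by mutant activity. The legend will describe the constructs, since these rates do not estimate loss of natural F. The ranking needs no further cloning.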